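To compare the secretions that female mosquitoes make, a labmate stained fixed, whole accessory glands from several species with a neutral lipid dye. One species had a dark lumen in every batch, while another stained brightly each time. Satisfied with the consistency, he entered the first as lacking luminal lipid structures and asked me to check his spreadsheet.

That entry should read "unknown". A fixed gland wall can shut dye out in just one species, and it will do so in every batch. He should puncture more glands, restain, confirm that the secretion is still inside, and image near the opening, treating the bright species likewise. Luminal structures that take up the lipid dye mean "present". He can enter "absent" only if the exposed secretion stays negative, a chemically different dye that labels the bright species also finds nothing, and differential interference contrast imaging reveals no comparable structures.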